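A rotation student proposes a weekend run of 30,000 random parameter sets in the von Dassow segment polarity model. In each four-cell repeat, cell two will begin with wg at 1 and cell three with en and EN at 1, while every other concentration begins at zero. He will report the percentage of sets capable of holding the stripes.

This run would overlook most of the capable sets, because it begins without ci, ptc or their proteins. Embryos express both genes ahead of en.

He should add one calculation per parameter set: with EN and HH at zero, find the steady values of ci, CI, CN, ptc and PTC. Cells one, two and four should begin at those values, while cell three keeps zeros for all five. In this model, he can expect about six successes for each one the original plan would find. Make that change before launching.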